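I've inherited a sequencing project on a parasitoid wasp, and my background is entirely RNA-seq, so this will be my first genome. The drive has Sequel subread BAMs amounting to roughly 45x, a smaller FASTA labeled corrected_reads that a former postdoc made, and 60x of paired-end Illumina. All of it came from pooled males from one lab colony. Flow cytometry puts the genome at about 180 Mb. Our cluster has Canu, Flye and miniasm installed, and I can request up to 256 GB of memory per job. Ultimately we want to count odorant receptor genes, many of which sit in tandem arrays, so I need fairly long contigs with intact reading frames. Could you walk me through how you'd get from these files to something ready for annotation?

I'd use Flye on the raw subreads, setting aside corrected_reads because its history is unknown.

1. Convert the BAMs with samtools fastq, expecting about 8 Gb.
2. Run Flye with --pacbio-raw and --genome-size 180m, requesting 32 cores and 128 GB.
3. Polish with pbmm2 and Arrow (gcpp) using the BAMs, then once or twice with Pilon and trimmed Illumina reads to repair frameshifts.
4. Check size, Hymenoptera BUSCO (aim above 95%) and Merqury accuracy, and remove symbionts using BlobToolKit.
5. Inspect depth across receptor arrays, where doubling suggests collapse. If they're collapsed or broken, try Canu on raw reads, since replacing its correction with another tool's can shorten contigs and lose sequence.
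6. Soft-mask with RepeatModeler and RepeatMasker, excluding receptors from the repeat library.

Annotate with BRAKER, ideally using antennal RNA-seq, and curate receptors manually, since predictors often fuse neighbours.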